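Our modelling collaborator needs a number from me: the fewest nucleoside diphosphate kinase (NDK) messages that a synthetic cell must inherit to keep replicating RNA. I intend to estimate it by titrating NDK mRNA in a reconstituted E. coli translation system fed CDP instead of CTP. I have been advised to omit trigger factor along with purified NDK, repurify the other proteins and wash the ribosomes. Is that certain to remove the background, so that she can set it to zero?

No. The cleanup lowers background, but expect a remainder. Trigger factor can carry high NDK-like activity that stringent repurification leaves undiminished, as known from one laboratory's preparation and protocol. Omission removes whatever your batch brings. That is probably host NDK, but if it is adenylate kinase, CTP formation from CDP might not fall.

Go ahead and omit trigger factor, put the other proteins through two stringent affinity columns, and wash the ribosomes. Include a point without NDK mRNA, and have your collaborator estimate the minimum using that measured background rather than zero.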